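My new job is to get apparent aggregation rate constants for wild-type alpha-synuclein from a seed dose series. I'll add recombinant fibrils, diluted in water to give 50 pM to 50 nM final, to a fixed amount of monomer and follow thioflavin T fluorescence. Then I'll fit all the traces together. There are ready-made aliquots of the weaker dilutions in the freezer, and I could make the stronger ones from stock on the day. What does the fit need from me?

Ordinarily I'd use whichever tubes were handy and enter their nominal concentrations as known inputs. The flaw is that the fit assumes a unit of fibril mass has the same activity in every tube. In one RT-QuIC assay, at any rate, recombinant alpha-synuclein fibrils in water give markedly shorter lags after a single freeze and thaw, and the weakest dilutions shift most. If that happens in my reactions, it will distort the dependence of lag on dose, and the model will absorb the distortion into its rate constants.

Subtracting a constant time wouldn't help, since the shift varies with dose. Even freezing the whole series might leave activity out of proportion to nominal mass. Nor can I just model extra fibril ends, because breakage is only a guess and altered structure would explain things equally well.

The known case involves unsonicated wild-type fibrils, liquid nitrogen and a room-temperature thaw, so I need to check my own conditions:

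1. I'll start from snap-frozen stock kept at −80 °C, at 50 µM monomer equivalents in 50 mM Tris pH 7.0, 100 mM NaCl and 0.02% sodium azide.
2. I'll prepare water dilutions for 50 pM and 50 nM final and divide each in two.
3. One half of each gets frozen and thawed once. Tubes, mixing and time spent liquid stay the same for both halves.
4. All four go on one plate in triplicate, with unseeded wells.
5. If the lags separate by more than the replicate scatter, I'll repeat on another day and stick to fresh dilutions. If they agree, I can allow one freeze, provided I recheck stored aliquots against fresh ones.

For the first fit, the ready-made aliquots stay in the freezer. I'll make every dose that morning, in the same water, from one stock tube.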